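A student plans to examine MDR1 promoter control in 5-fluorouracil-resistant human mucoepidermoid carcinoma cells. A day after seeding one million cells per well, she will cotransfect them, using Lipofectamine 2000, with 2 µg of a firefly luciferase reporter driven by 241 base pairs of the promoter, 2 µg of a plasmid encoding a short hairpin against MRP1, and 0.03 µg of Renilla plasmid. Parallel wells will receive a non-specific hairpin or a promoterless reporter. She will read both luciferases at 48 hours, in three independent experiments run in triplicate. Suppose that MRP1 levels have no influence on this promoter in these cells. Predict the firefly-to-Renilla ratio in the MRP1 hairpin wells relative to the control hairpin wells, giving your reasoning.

The dual-luciferase assay was built for readily transfected cultured cells. It relies on the plasmids entering the same cells, the test promoter giving signal above background, and the treatment leaving the Renilla reference alone. An adherent carcinoma line should meet those conditions, and about 4 µg of DNA is an ordinary load for a six-well dish. Drug resistance adds no obvious difficulty. Efflux pumps could alter substrate availability in living cells, which might matter when knocking down MRP1, but the usual assay reads lysates with excess substrate. The promoterless wells will show whether the 241-base-pair fragment is active enough to measure.

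The more credible concern is that the hairpin silences unintended transcripts through its seed sequence, which a non-specific hairpin with a different seed cannot control for. Such effects are common, but mostly modest and scattered across genes. To change the prediction, this hairpin would have to suppress a limiting regulator of the MDR1 fragment or the Renilla promoter, or hit a luciferase transcript directly, strongly enough to shift the ratio within 48 hours. That can happen, but nothing here points to it, and it gives no reason to expect a shift in either direction. General burdens, such as lipid toxicity and competition for the RNA interference machinery, should be similar with both hairpins and largely cancel.

I would therefore expect the firefly-to-Renilla ratio in the MRP1 hairpin wells to be about the same as in the control hairpin wells, giving a relative value near 1.0, with scatter of roughly 10–20%. Both should sit well above the promoterless reporter. Even efficient knockdown has no route to the reporter if MRP1 does not influence this promoter. She should confirm knockdown so that the null result is informative, and if a reproducible difference does appear, test a second hairpin before attributing it to MRP1.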